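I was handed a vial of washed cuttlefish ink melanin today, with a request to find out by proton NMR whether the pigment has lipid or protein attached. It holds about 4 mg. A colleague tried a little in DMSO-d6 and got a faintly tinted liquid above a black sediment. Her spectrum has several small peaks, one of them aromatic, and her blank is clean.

My first thought is to assign her peaks, but that sediment bothers me. If hardly any pigment dissolves, anything loosely stuck to it could dominate the liquid, and a blank would never show it. Neuromelanin behaves this way: about a twentieth dissolves, and a convincing aromatic peak at 7.2 ppm washes away on further extraction.

So I need to follow one pellet through several rounds. I will stir 1 mg very slowly in 0.7 mL of DMSO-d6 for 48 hours, leaving out sonication, then spin it and measure only the clear liquid. Such a dilute sample needs WATERGATE water suppression, and I will start with 8,000 scans. The same solid then gets fresh solvent three more times, with identical acquisitions.

I also want a water-suppressed DOSY spectrum, since small free molecules should diffuse faster than pigment components. Peaks that vanish or move quickly stay off my assignment list.

I cannot assume that neuromelanin's solubility or dolichol signals carry over to ink, so my own series must show what persists. Even then, I can only say that attachment is suggested.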